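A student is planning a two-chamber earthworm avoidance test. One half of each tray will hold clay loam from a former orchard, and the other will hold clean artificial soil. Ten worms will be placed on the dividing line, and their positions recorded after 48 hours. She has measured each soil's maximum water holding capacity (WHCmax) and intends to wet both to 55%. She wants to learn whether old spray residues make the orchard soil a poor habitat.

Question 1. Would avoidance of the orchard soil implicate the residues?

It would not, because worms also avoid dry soil. Although 40–60% of WHCmax suits artificial soil, fine soil grips water so tightly that its matric potential can be around −1,600 hPa even at 60%.

Question 2. How should she set moisture?

She should give both halves the suction of artificial soil at 55%, about pF 1.6 (−40 hPa). She measures water retention curves on samples packed as in the trays, reads volumetric content θ at that suction, and calculates w = θ × water density/dry bulk density. She then adds water equal to dry mass × (w − existing gravimetric content). Natural soil can need 65–80% of WHCmax. Lacking curves, she can start the clay loam at 75% and adjust with a tensiometer.

Question 3. What remains uncertain?

The target comes from limited experience with reproduction tests. She should verify suction in both halves of worm-free trays and try a similar uncontaminated soil, since pH and organic matter also influence preference.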